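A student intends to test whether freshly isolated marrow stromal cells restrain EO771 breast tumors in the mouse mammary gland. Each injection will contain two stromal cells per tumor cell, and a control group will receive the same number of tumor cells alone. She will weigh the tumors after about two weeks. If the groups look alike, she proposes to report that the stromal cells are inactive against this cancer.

The detail that stands out is her only ratio, two to one, which is twenty times a ratio known to suppress EO771.

Question 1. Why would similar weights fail to justify her report?

Answer. A large dose can conceal activity. Against B16 melanoma under mouse skin, fresh stroma reduces growth at one cell per ten tumor cells, has little effect at equal numbers, and gives growth resembling controls at two to one.

Question 2. Should she expect the same in the mammary gland?

Answer. The low dose does suppress EO771 there, giving smaller tumors without eliminating them. The weakening at higher doses is established only in the melanoma setup, and results differ between labs, so she should check it in her model.

Question 3. What should she inject?

Answer. With one tumor dose throughout, she should give tumor cells alone or with a single stromal preparation at ratios of 0.1 and 2. Lighter tumors at 0.1 than in both other groups confirm the pattern. If she has already run the high dose and seen nothing, her next move is to lower the stroma.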